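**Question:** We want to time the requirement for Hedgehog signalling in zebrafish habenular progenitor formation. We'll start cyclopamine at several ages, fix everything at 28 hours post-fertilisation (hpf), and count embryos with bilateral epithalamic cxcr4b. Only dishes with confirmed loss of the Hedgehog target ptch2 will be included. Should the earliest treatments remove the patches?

**Best answer:** Inactive drug is the usual worry, but your ptch2 criterion covers that.

I'd question whether the stain identifies your cells under these conditions. Markers can belong to different populations in different settings. NK1.1 picks out interferon-biased γδ T cells in one mouse strain but, for unknown reasons, favours another subset in a second.

Your change of setting is age, and your other population is pineal projection neurons. I'd expect the patches to remain, inviting the false conclusion that Hedgehog is dispensable throughout.

Bilateral cxcr4b at 28 hpf is mostly pineal, and persists even in smoothened mutants, which fail to make habenular progenitors. Wild-type habenulae have little or no signal yet, and only on the left. Keep your treatment starts, but fix at about 36 hpf, allowing for any delay. Score the habenulae separately from the pineal, then confirm the sensitive window with brn3a at 48 hpf.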